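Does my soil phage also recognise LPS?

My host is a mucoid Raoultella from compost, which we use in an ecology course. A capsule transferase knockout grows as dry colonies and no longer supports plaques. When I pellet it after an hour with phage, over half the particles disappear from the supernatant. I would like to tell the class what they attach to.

Best answer: The usual reasoning assigns whatever binds a dry mutant to another receptor, but dryness shows only that bulk capsule is gone. Large polymers can remain and may capture phage. Add a knockout of a different capsule gene, titre both at ten minutes and an hour, and compare their polysaccharides with the parent's on an alcian blue gel. If one lacks large polymer and barely binds despite intact LPS on silver staining, LPS alone is an unlikely explanation. The evidence comes from Klebsiella and is uneven, so verify it in Raoultella.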